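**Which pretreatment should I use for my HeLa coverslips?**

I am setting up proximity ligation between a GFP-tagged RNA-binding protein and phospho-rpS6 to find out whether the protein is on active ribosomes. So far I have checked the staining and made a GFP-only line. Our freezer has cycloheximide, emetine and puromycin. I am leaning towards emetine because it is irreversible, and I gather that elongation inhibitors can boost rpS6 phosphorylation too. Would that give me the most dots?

It may well give you fewer. Extra phospho-rpS6 cannot help if your protein has left the ribosome, and stopping elongation does not oblige it to stay. Both emetine and heavy cycloheximide treatment can diminish the signal while eIF2α becomes phosphorylated, indicating halted initiation.

Aim to match untreated cells. Set up four arms:

- Give one vehicle as the reference.
- Give one 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix without delay.
- Give one 200 µg/ml cycloheximide for an hour.
- Give one puromycin.

The last two should drop clearly if binding needs translation. Score dots per cell as (drug − GFP-only)/(vehicle − GFP-only). Adopt the short treatment if it scores near one and leaves phospho-eIF2α over total eIF2α unchanged on a blot. If not, go shorter, lower or drug-free.

Check your protein's abundance and phosphorylated and total rpS6 too, and look on sucrose gradients for polysome association that puromycin removes. This advice generalizes from one protein, and a very brief emetine pulse could work, but test it the same way first.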